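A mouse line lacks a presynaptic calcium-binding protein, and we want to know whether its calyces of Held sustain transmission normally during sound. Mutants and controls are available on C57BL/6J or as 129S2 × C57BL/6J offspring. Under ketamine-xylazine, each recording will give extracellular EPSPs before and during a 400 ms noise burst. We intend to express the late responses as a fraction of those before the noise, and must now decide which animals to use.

Let R be the available fraction of synaptic resources. Each spike uses a fraction f, and replenishment has time constant τ. At firing rate r,

dR/dt = (1 − R)/τ − frR.

Setting this to zero gives R = 1/(1 + fτr). Baseline EPSPs come from spontaneous spikes at rate s, whereas late EPSPs arrive at the driven rate e. The measured quantity is therefore

late/baseline ≈ (1 + fτs)/(1 + fτe).

As s rises toward e, this approaches one, however depletable the synapse is. Three decisions follow.

First, and most important, choose the background with low s. The hybrids idle about twice as fast and show hardly any additional depression, so use C57BL/6J littermates aged 30–60 days.

Second, plot each cell's ratio against s, and test genotype separately on either side of 20 Hz. Averaging in fast cells dilutes the effect.

Third, verify that s and e match between genotypes, since either shifts the ratio.

This mechanism is inferred, and the strain evidence is limited. Check that your own control ratios rise with s.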